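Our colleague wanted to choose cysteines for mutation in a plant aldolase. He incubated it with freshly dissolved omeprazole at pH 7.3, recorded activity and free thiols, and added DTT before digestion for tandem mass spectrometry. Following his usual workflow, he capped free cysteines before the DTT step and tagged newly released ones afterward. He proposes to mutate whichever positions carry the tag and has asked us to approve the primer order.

Tags in this workflow appear only where DTT frees a cysteine. That suits the disulfides made by acid-activated omeprazole. His drug stayed near neutrality, where it can form adducts that withstand reduction, probably through sulfur attachment at benzimidazole C2. Those sites would never be tagged, so his shortlist could omit the very residue responsible for inhibition.

Before ordering, he should measure activity and thiols on uncapped, drug-treated enzyme before and after a 15-minute incubation with 5 mM DTT. Samples need centrifuging, desalting and a fresh protein measurement before Ellman's assay in SDS. An end to the decline shows only that free drug was consumed. Release requires the thiol count to climb.

If neither measure recovers, he should search spectra from DTT-treated protein for retained drug, allowing both benzimidazole-only and two-ring adducts. Simple methoxybenzimidazolyl substitution predicts +146.05 Da, but the structure is unsettled, so he should allow other shifts. Reduction in denaturant would check for a buried disulfide. He can then mutate the modified cysteines individually, since some may have no effect on activity.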